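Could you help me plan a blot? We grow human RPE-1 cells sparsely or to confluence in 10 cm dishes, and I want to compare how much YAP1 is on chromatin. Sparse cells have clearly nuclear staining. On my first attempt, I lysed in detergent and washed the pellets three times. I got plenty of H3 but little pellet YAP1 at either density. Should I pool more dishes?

Pooling won't help if YAP1 is leaving during extraction, and good H3 recovery cannot exclude that. Standard fractionation, checked by staining, is suitable for nuclear-versus-cytoplasmic comparisons. For your question, the change that matters most is trapping protein complexes before lysis with DSP, dithiobis(succinimidyl propionate). Reducing agents cleave it, so save them for last.

1. Wash away the medium, because amines use up DSP. Cover each dish with 6 mL of 1 mM DSP in PBS, freshly diluted from DMSO. Leave it for 30 minutes at room temperature.
2. Add 180 µL of 1 M Tris pH 8.0, wait 15 minutes and give three PBS rinses.
3. Collect in 400 µL of 6 M guanidine hydrochloride, 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate and 0.1% SDS, containing RNase and protease inhibitors.
4. Centrifuge for 10 minutes at 15,000 × g and 4°C.
5. Wash the pellet five times in 400 µL PBS so that guanidine won't precipitate SDS later. Resuspend in PBS and centrifuge for 2 minutes at 10,000 × g.
6. For better evidence of chromatin binding than insolubility gives, sonicate briefly in 100 µL lysis buffer lacking guanidine. Add 2 mM CaCl₂ and micrococcal nuclease, choosing the dose by DNA release on a gel. Incubate for 30 minutes at 37°C, centrifuge for 30 minutes at 20,000 × g and keep both fractions.
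7. Sonicate briefly in LDS sample buffer with DTT, then heat for 10 minutes at 70°C.

Expect nuclease to free roughly half the YAP1, with more from sparse cultures. The rest is unexplained. Load equal cell equivalents and read H3 in the matching pellets, since it won't enter the supernatant.

The evidence is largely qualitative, and nobody knows why only some labs see major loss. Check your system by omitting DSP at each density, verifying that actin is depleted and comparing the trend with matched coverslips.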